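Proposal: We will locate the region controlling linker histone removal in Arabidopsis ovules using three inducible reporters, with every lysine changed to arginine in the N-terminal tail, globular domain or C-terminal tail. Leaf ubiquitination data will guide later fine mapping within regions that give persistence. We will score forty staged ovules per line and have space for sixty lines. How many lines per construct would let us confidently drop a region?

Review: No number can be chosen until we consider that each construct carries many changes, and is expected to reveal any one that matters. If the changes counteract one another, every replicate inherits the same cancellation. Replication then makes a misleading answer more precise.

Your globular construct is the clearest risk. Its accumulated substitutions may destabilize the histone, though the cause has not been established. Twenty lines could all clear punctually, and you would spend the fine mapping on the wrong region.

A globular block in a plant linker histone can vanish on schedule while one of its substitutions, made alone, gives persistence. Negative lines therefore cannot justify dropping the domain. Bring the leaf data forward, and divide your space among wild type, the best four single sites and one small combined set, at about ten lines each. Add an imaging session before removal starts to compare abundance with wild type. Dimness makes a negative especially weak, but normal brightness does not rule out masking, so retain untested globular sites for the next round.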